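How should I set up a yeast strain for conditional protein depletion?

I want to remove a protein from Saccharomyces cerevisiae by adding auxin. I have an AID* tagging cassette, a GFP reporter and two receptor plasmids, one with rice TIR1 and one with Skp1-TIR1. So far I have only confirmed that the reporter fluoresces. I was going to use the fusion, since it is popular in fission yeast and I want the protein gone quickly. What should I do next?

Use plain TIR1 if speed is your priority. Tethering Skp1 sounds as though it should help the ligase assemble, but in budding yeast it can slow degradation. Expect nuclear clearance in roughly 20 minutes with plain TIR1 and two hours with the fusion. The price is leak: plain TIR1 can remove about a third of the protein without auxin, while the fusion removes little or none. Pick the fusion when starting abundance matters and you can wait two to three hours.

1. Express the receptor from a medium-strength promoter, because strong expression encourages leak.
2. Tag an end that the protein does not need for function. Consider capping the degron's outer end with Cup1, as in N-terminal Cup1-AID*, which can greatly reduce leak. Other caps may behave differently.
3. Put the identical tagged reporter into strains with each receptor and with none. From background-subtracted fluorescence without auxin, calculate leak = 1 − F(receptor)/F(no receptor).
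4. Add 1 mM of the auxin NAA in early log phase and follow F(t)/F(0). Treat the receptor-free strain too, since NAA can dim even stable GFP. Sample nuclear targets every few minutes with plain TIR1, and follow cytosolic ones for several hours.
5. Keep the least leaky design that meets your deadline.
6. Compare your real tagged strain with its untagged parent without auxin, checking abundance and function. Tags can cause trouble even with the fusion and even when growth looks healthy.
7. If this is a production strain, try induction before and after the diauxic shift. Competing enzymes tend to be best removed early, whereas growth arrest should wait until the production pathway is on.

This ranking rests on limited reporter evidence and its mechanism is unknown, so let steps 3 and 4 settle it for your constructs. Retest for any other species, fusion design or TIR1 variant.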